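An assay that needs two things to go right can't tell me that the first went wrong. My reading on fungal mating shows why. Cell fusion is often measured by counting colonies with both parents' resistances, which also requires growth. Certain mutants fuse normally under the microscope yet yield few colonies, probably because they arrest or die afterwards. Any compound endpoint could understate its first step in this way.

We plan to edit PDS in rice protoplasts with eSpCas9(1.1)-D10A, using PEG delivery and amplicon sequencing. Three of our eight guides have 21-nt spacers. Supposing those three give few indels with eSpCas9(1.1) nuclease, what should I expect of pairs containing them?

Nuclease indels are a compound endpoint too. HNH nicking stands where fusion did, and RuvC cutting where growth did, and D10A needs only the former. That, or help from a strong partner, may be why poor nuclease guides can form good nickase pairs in human cells. I suspect that forecasting failure would waste usable guides in rice as well, but I can't predict which, or by how much.

I won't discard the three for their length or their nuclease scores. Unlike fusion under a microscope, a lone nick leaves little to score, so I must test pairs. Each guide gets several opposite-strand, PAM-out partners within about 100 bp, with the nickase, in three independent transfections alongside single-guide and non-targeting controls. If rescue occurs in rice, some of their pairs should edit well above those controls.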